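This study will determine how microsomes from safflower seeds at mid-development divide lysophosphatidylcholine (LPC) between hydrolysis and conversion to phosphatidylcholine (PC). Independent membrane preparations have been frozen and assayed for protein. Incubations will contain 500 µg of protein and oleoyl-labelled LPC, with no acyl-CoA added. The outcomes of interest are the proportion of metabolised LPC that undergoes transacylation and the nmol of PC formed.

**Dose.** The dose will be fixed from each preparation's endogenous LPC. A conventional saturating dose could make free fatty acid the main product and conceal transacylation, an error that later calculation cannot repair. LPC will be isolated by TLC and quantified as fatty acid methyl esters by gas chromatography against an internal standard. The pool per tube, E, equals nmol/mg × 0.5 mg. A planning value of 14 nmol/mg gives 7 nmol, but measured values will govern. The addition, A, will be 0.8 to 1 times E. Weak signal will be remedied by increasing specific activity.

**Incubation.** Samples will be taken after 0, 2, 5, 10 and 15 minutes at 30 °C. Because support for the dose effect is weak and its threshold unknown, additional tubes will receive 0.5, 1, 2 and 5 times E. Each dose will be reported separately.

**Separation.** Plates will be developed halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dried, and developed fully in heptane/diethyl ether/acetic acid (70:30:1). Zero-time counts will be subtracted from each product band.

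**Partitioning.** T will comprise counts in PC and diacylglycerol, because the latter probably forms from new PC and excluding it would understate transacylation. H will comprise free fatty acid counts. The primary outcome is T/(T + H) at the matched dose.

**Amounts.** Effective specific activity, S, will be the stock value × A/(A + E), which avoids an underestimate of about twofold. PC formed will be estimated as T/(2S), assuming complete mixing and equal reactivity of added and endogenous LPC.

**Route.** PC will be digested with phospholipase A2. Roughly even labelling of the two positions will support transacylation, while about 90% at sn-1 will indicate residual acyl-CoA. Parallel incubations with choline-labelled LPC should label PC and glycerophosphocholine. Labelled phosphocholine will be taken to suggest phospholipase C as a source of diacylglycerol.

**Scope.** Conclusions will concern partitioning in vitro and will not extend to maximal rates or flux in intact seeds.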